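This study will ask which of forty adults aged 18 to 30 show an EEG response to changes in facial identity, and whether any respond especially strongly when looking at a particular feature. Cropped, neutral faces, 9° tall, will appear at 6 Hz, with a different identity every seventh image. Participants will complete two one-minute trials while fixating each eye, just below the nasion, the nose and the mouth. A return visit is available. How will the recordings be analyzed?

We will first confirm that face height supports individual detection. At around 3°, identity responses weaken enough that two-minute recordings often miss them, while the base response almost always stays significant. Our faces are 9° tall, above the point near 6.7° where detection roughly levels off. The usual analysis therefore applies, with no resizing or size pilot.

1. After routine artifact cleaning, we will trim trials to a whole number of identity cycles, average the two trials for each person and position, and compute amplitude spectra. We will then pool the occipitotemporal electrodes.

2. We will inspect the 6 Hz response to confirm visual synchronization. It will not count as evidence of identity discrimination.

3. We will sum spectral segments centered on harmonics one to nine of 6/7 Hz, omitting the seventh because it equals the presentation rate.

4. Subtracting the mean of the neighboring bins from the central bin will give the baseline-corrected amplitude. Dividing that by the neighbors' standard deviation will give z. A response will count as detected when z exceeds 1.64.

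5. We will tabulate detection by person and position. Even with adequately sized faces, about a third of people miss at one or more of five positions, so isolated misses will not be read as impairment.

6. For each person, we will find the median of the five corrected amplitudes. The scaled median absolute deviation is 1.4826 times the median of the absolute differences from that value. We will flag positions exceeding the person's median by more than 2.5 of these units.

7. Participants with flags or failures will be recorded again, because noise can mimic either. If a failure repeats, we will record twice at each other position before considering weak discrimination.

We will proceed at 9° as planned and report a fixation preference only when it repeats.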